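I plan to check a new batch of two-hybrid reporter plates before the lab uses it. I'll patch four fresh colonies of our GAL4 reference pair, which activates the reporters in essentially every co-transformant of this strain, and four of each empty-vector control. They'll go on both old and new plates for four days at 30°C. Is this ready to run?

You're judging from very few individuals, which goes wrong when the response is carried by a minority, because the unresponsive majority dominates whatever you pick. Some real two-hybrid interactions show in only 5–20% of colonies, so four blanks from an unfamiliar pair would mean little. Such a pair needs 50–100 colonies scored separately.

That problem requires a large share of silent colonies, though, and your reference pair has essentially none. Any four will represent it, and you're putting the same four on both batches.

Run it as written. Pass the batch if the reference patches grow and turn blue as they do on the old plates, and the empty-vector patches don't grow.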